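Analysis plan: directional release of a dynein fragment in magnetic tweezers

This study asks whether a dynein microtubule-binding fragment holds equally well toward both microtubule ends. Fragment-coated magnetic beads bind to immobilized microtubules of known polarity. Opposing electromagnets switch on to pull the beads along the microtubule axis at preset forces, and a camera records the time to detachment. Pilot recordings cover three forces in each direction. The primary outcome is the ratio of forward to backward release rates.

Because abrupt loading may itself create asymmetry, the primary estimate will come from slow ramps. We will raise calibrated force from zero at 5–6 pN/s in each direction, using the pilot preparation. Release rates will be k(F) = r(F)p(F)/S(F), where r is measured loading rate, p is rupture-force density and S is survival.

We will overlay switched-force rates by direction, with bootstrap intervals, and report disagreement as protocol dependence. The concern rests on one fragment in optical traps, so this comparison will determine whether our switched-force recordings are usable.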